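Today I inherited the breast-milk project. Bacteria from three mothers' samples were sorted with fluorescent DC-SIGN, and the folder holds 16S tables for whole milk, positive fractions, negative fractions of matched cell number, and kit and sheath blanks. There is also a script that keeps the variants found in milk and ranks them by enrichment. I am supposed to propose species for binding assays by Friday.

If I just run the script, my proposal could omit the very cells the lectin pulled up from below the detection limit. Zero reads in milk need not mean zero cells.

I can keep its ranking for well-measured variants, but I need to read through what it throws away. Which variants have no input reads yet turn up in the positive fractions of all three mothers? Those get their own sheet, without scores. Adding a pseudocount would only hand my own assumption back to me.

Kit DNA would recur too, so I will downgrade anything about as plentiful in the blanks or negative fractions. What if a survivor looks like a plumbing organism? It stays. An intact stray cell could have been sorted precisely because it binds.

I will propose cultures from both sheets, covering each species that an ambiguous variant matches. Their staining must drop with mannan and, separately, with 10 mM EGTA. I have no dependable success rate for either sheet, so the assays must decide. Any second-sheet success gets reported as a binder detected only after sorting.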